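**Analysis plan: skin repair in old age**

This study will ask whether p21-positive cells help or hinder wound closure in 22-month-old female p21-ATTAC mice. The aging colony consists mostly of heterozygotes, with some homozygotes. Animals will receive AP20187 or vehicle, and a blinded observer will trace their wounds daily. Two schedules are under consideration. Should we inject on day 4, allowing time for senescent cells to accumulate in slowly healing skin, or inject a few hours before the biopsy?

**Schedule.** We will inject before the biopsy. In young adult males of this line, one dose before wounding delays early closure in homozygotes, though not significantly in heterozygotes, while a day 3 dose has no significant effect through day 6. Mouse wound edges express p21 within hours. Starting on day 4 would therefore risk missing an early contribution. Results differ between laboratories and may not extend to old females, so we will test the early window in these animals first.

**Closure.** Mice will be randomized within genotype to intraperitoneal AP20187 at 2 mg/kg or vehicle, given 3 hours before wounding. The primary outcome will be the percentage of initial area closed on days 1–3, and tracing will continue until healing is complete. Tests will be two-sided, since clearance can improve skin healing in p21-DTA mice, which differ in both killing mechanism and dosing.

**Depletion.** A separate cohort with full-sized groups will undergo the same procedures. Wounds will be collected 24 hours after injection and stained for p21 protein. Dermal and epidermal counts will be analyzed separately, because pooling could hide a partial dermal loss among unchanged keratinocytes.

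**Genotype.** Models will include treatment, genotype and their interaction, accounting for repeated closure measurements within each mouse. Any claim that genotypes differ will rest on the interaction and its confidence interval. A significant effect confined to homozygotes might reflect insufficient caspase in heterozygotes, but could also arise by chance in small groups.

**Decision rules.** If neither genotype shows depletion, we will review group size, drug, dose, delivery and staining before interpreting closure. If heterozygotes show clear dermal depletion comparable to that in homozygotes, we will retain them and report any closure null with its interval and the fraction of cells remaining. If homozygotes deplete clearly more, we will breed homozygotes for the next aging cohort.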